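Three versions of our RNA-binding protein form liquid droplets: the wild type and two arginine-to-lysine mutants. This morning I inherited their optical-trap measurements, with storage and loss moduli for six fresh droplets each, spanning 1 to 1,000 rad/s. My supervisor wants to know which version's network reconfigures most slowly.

Ranking by inverse crossover could fool me. If a mutation pushes the fast conformational mode's viscosity past about a quarter of the slow mode's, that estimate drops toward the fast time even when network reconfiguration is unchanged.

I'll therefore fit two Maxwell components to both moduli jointly, with shared, nonnegative viscosities ηᵢ and times τᵢ: G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²]. After checking that both components are needed and that my frequencies cover the slower rate, I'll rank by the longer time, leaving differences within bootstrap uncertainty undecided.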